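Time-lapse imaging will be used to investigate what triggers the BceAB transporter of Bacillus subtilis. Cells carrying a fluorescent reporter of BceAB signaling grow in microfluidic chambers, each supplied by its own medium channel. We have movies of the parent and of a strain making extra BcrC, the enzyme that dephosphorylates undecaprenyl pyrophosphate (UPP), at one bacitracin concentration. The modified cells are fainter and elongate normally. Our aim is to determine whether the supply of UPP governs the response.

A cell's brightness arises from both the stimulus it receives and its capacity to turn that stimulus into fluorescence. Extra BcrC can reduce output by half or so nonspecifically, with no visible harm, and movies at one concentration cannot tell these contributions apart. A drug-target complex, however, scales roughly as [drug][target]/Kd at low occupancy, Kd being the dissociation constant. Our primary endpoint will therefore be a bacitracin-specific change in EC50, the concentration giving half the maximal response.

1. We will add a bcrC deletion and a complemented derivative. The deletion is predicted to raise UPP, which may be more informative than lowering it.
2. Channels will deliver subinhibitory concentrations extending to saturation where feasible. A drug-free channel will test whether accumulated UPP signals alone.
3. Background-corrected fluorescence per cell area will be taken at an early steady state, allowing for fluorophore maturation. Each independent chip run counts as one replicate.
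4. Unscaled plateaus will be reported first. Each strain will then be scaled between its own floor and ceiling and fitted to y = 100/(1 + (EC50/dose)^h), with slope h.
5. Shared (0) and separate (1) EC50 models will be compared using F = [(SS0 − SS1)/(df0 − df1)]/(SS1/df1), where SS and df are residual sums of squares and degrees of freedom.
6. The series will be repeated with mersacidin, which activates BceAB through lipid II, and with nisin on a PsdAB reporter. No conclusion will be drawn without these controls, however normal elongation looks.
7. Because BceAB regulates its own production, we will confirm any shift with it expressed from an independent promoter.

A displaced curve of unchanged shape, with unaffected controls, will support UPP dependence, though not direct binding. Superimposable scaled curves with similarly dimmed controls will be classed as a general effect.

The supporting evidence is narrow, and labs differ in their findings. The operator should check that any shift recurs across chips and vanishes in the complemented strain.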